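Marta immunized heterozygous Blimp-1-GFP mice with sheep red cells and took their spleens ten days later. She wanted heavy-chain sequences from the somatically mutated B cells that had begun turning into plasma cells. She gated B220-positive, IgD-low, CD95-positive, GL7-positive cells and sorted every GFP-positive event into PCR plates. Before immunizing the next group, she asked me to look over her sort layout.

Most people would start with that germinal center gate, but cells appear to lose GL7 as Blimp-1 rises, so it misses mutated cells and favors early stages. Marta should gate B220-positive, IgD-low, CD95-positive cells, then plot GL7 against GFP. She should keep GL7-positive cells whether dim or bright for GFP. Where GL7 is low or absent, she should keep the bright cells, which are mutated, and discard the dim ones, which are mostly germline. The evidence is limited, especially for that dim fraction, so she should sequence a few rejected cells too.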